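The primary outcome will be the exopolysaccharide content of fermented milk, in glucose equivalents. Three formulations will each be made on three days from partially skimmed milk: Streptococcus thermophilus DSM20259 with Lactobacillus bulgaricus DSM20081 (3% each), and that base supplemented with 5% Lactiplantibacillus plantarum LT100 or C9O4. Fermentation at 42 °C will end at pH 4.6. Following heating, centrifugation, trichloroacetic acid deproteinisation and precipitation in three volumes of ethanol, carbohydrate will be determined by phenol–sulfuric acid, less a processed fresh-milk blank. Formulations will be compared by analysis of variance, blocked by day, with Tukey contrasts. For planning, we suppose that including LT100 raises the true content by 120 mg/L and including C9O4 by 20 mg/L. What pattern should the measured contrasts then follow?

The straightforward expectation is that LT100 will exceed the base by about 120 mg/L, C9O4 will exceed it by about 20 mg/L, and LT100 will exceed C9O4 by about 100 mg/L. Incomplete recovery would shrink these differences roughly in proportion.

The starters can make polysaccharide themselves, and phenol–sulfuric acid cannot distinguish it from that of L. plantarum. However, every formulation receives the same starters at the same dose and stops at the same pH, so their baseline contribution subtracts out of each contrast. If an added strain alters the starters' output, that change is already part of the true difference in content. It would matter for a claim about which organism made the polymer, but our outcome is the total in the milk.

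Significance will depend on precision. Three formulations over three days leave four residual degrees of freedom, so a Tukey contrast must exceed about 2.9 times the residual standard deviation. With an illustrative deviation of 20 mg/L, the threshold would be roughly 60 mg/L. Both LT100 contrasts would then usually be detected, while C9O4 against the base usually would not, which would not establish that it has no effect.

The straightforward reading therefore holds, with LT100 clearly highest, C9O4 slightly above the base, and contrasts of roughly 120, 20 and 100 mg/L.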